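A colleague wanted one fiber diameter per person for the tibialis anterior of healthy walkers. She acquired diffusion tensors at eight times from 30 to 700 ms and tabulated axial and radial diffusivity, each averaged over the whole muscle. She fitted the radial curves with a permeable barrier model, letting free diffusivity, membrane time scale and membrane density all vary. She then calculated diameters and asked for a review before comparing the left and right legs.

Her analysis is suitable, and she can proceed with the comparison.

Diameters from this model tend to come out too small when someone steadies noisy voxel fits by fixing the free diffusivity D0 to axial diffusivity. That value is probably too high, and the fit compensates with a shorter time scale τ and a greater membrane density ζ. In her analysis, however, D0 was estimated from the radial curve along with the other two parameters. The axial values never entered the fit, so they cannot have biased it. Averaging over the muscle has also reduced the noise that makes constraints attractive, and her diffusion times cover a wide range. There is no reason to rescale D0 or narrow the range of τ.

She should keep a = 2√(D0·τ)/ζ for each leg, inspect residuals and parameter uncertainty as for any nonlinear fit, and report the mean paired difference with its confidence interval. The write-up should describe the diameters as model estimates.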